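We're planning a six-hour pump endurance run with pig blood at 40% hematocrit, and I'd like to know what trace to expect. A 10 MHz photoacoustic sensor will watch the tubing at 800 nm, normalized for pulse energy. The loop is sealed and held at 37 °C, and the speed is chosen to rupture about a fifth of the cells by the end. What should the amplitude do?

Sealing the loop fixes how much absorber it contains, but your pump changes that absorber's physical state. When particles in a cloudy suspension break open, the signal can shift with no material lost. The likely reason is that weaker scattering alters light paths and the energy deposited near the surface, though this is unsettled.

I would therefore suspect a downward trace, which could easily be mistaken for sensor drift or hemoglobin sticking to the tubing. In concentrated human blood, near-infrared amplitude follows the intact cells, falling about 1% for each percent lysed. That suggests a drop of around a fifth, but the evidence is thin and doesn't cover your species, hematocrit or transducer.

Settle it before the run. Keep some blood unlysed, fully lyse and clarify another portion, and mix them to give 0, 10, 20 and 30% lysis. Confirm equal total hemoglobin with an independent assay, then read them in your tubing at 37 °C. If amplitude declines reproducibly, use that curve and your starting signal to estimate lysis during pumping.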